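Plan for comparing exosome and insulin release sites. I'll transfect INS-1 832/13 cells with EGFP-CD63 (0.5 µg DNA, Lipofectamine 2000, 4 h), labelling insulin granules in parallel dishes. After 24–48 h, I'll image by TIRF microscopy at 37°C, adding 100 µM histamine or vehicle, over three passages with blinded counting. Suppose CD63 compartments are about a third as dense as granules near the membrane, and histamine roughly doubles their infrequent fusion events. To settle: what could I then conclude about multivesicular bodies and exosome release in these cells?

Your label is also a membrane-organising protein, so extra CD63 could alter the size or shape of secreted vesicles. However, you are counting their parent compartments, and shifts of tens of nanometres in exosome size would barely affect that. Lipofectamine also enters endosomes, but you allow a day or more for recovery, and both treatments share the transfection. Neither is likely to manufacture a doubling.

Histamine is a weak base as well as an agonist, so it could brighten acid-quenched EGFP. Substantial neutralisation by such a poorly permeant amine would probably need much more than 100 µM, making this unlikely during brief exposure in buffered medium.

CD63 also marks lysosome-related compartments, so some spots won't be multivesicular bodies. That makes the density approximate, and means a fusion event needn't always release exosomes.

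You could conclude that CD63 compartments, probably largely multivesicular bodies, lie near the membrane at about a third of the granule density, fuse rarely, and fuse about twice as often with histamine. This supports a regulated route for exosome release, although showing doubled output would require measuring vesicles in the medium. Whether they share release sites with insulin would require both labels in the same cell.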